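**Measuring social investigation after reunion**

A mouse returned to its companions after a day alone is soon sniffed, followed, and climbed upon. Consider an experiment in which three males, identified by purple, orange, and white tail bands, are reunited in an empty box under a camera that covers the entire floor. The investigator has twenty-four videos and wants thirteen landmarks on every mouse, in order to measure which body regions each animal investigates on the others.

Although multi-animal DeepLabCut seems the natural tool, it must group detections into bodies and follow them between frames. Contact disrupts these operations, leaving gaps and identity swaps that a larger training set does little to cure.

For visibly distinct animals, a single-animal project can recover more correct keypoints, because it returns every named part in every frame. Set `multianimal=False` and define 3 × 13 = 39 parts, from `purple_nose` to `white_tailbase`, with no skeleton links between mice. Annotate all three according to their bands, sampling contacts generously. Enlarge the training set by about 200 frames per round until held-out performance stops rising.

Evaluate by target match, the number of points with correct identity, landmark, and position divided by all ground-truth points. Dividing by predictions alone conceals the gaps. The advantage rests on limited evidence from an older software version, so confirm it on hand-labeled contact scenes.

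Complete output has a price. Misplaced points may increase, and absent animals still receive coordinates. Multi-animal mode may remain preferable when mice often hide, or when errors cost more than omissions.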